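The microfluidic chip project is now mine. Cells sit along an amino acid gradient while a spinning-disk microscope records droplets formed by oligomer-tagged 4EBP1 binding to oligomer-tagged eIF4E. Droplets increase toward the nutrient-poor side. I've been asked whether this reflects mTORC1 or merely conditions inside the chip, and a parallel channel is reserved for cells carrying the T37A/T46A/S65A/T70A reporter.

That channel could make me blame the chip for real biology. The quadruple mutant isn't locked on, and still gains droplets as mTORC1 shuts down, so it can't screen out artifacts. I'll seed cells whose 4EBP1 has alanines replacing all serines and threonines, or try the less studied RAIP-to-alanine variant.

First I need an off-chip check, because findings differ across labs. Comparing equally fluorescent cells, the replacement should be as highly punctate in vehicle as after 12 hours of 50 nM Torin1. I'll measure the quadruple mutant's rise alongside it.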